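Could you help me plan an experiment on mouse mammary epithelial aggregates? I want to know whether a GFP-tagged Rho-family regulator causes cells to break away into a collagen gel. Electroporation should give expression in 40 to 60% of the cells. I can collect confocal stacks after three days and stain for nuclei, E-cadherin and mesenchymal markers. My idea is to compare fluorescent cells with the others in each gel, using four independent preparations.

Cells without visible reporter in a partly transfected culture are not necessarily unaffected. With transient GFP-FAK in human SCC38 and SCC42B carcinoma spheroids in vitro, transfection promotes shedding, yet most shed cells are negative. A comparison within the culture therefore suggests that the construct prevents detachment. Your cells and transgene differ, so take this as a reason to build in a check.

1. Split every preparation and electroporate one portion with GFP alone. Grow it in separate gels, matching aggregate size and the percentage of fluorescent cells. This is the addition that matters most.
2. Locate all cells by their nuclei. Assign each a GFP status and a position: interior, edge or detached.
3. In each condition, calculate D = number detached/number counted, first for all cells and then for positive and negative cells separately.
4. Compute D(regulator) − D(GFP alone) for each group in each preparation. You will have four replicate differences per group. Avoid fold changes, since the controls may have no detached cells.
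5. Make the same comparisons for junctional E-cadherin, edge against edge and interior against interior, with identical microscope settings.
6. Score vimentin and N-cadherin, because cells partway through a mesenchymal transition can keep E-cadherin. Also record aggregate circularity, 4π × area/perimeter², which drops as strands grow out.
7. To claim that expressing cells act on their neighbors, mix dye-labeled cells that were never electroporated with each kind of transfectant. The labeled cells must change with the regulator and not with GFP alone.

Your comparison within each gel remains reasonable for any readout in which the negative cells match those in the GFP-only gels. Include those gels in all four preparations, and present the whole-population effect before saying which cells account for it.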